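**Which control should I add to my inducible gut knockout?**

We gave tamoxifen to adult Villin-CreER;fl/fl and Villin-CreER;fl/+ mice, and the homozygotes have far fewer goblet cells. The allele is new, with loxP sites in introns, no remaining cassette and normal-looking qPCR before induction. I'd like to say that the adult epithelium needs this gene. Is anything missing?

**Best answer:** Most people would first confirm excision after tamoxifen, but that cannot show that excision caused the defect. Some floxed alleles are almost null from conception, despite tidy construction and normal qPCR. Your homozygotes may always have lacked goblet cells.

Add Cre-negative fl/fl and wild-type mice, give them identical tamoxifen doses, count goblet cells and stain for the protein. If both readouts are normal, your interpretation is supported. If those homozygotes are partly affected, claim only the additional loss. If they resemble your knockouts, neither the place nor the time of the requirement is established.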